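When can a genetic tool be trusted to have reached all its targets? Soon after a mouse heart attack, a reporter for the activation protein αSMA leaves most fibroblasts containing that protein dark, probably because it lags. They contaminate the "negative" fraction and blur comparisons.

In flies, the death gene hid can eliminate nearly all targeted neurons by adulthood, yet leave much of their material in place during development. The remains possibly keep signalling to neighbours, softening the effect. In both cases, coverage taken on trust hides cells that matter.

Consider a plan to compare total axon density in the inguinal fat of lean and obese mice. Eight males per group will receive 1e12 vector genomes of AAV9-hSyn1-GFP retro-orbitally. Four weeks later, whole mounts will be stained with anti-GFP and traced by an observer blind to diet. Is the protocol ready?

It too equates the cells reached with the cells intended, so escapers would vanish from the comparison. The hSyn1 vector corresponds to the reporter or death gene, and unlabelled axons to the dark fibroblasts or lingering neurons. Density would read low, and a dietary effect on the missing fibres would be lost. However, those examples concern timing, and nothing establishes that rescheduling would help here.

The vector should change. Systemic AAV9-hSyn1 can miss this depot's tyrosine hydroxylase (TH)-positive and CGRP-positive axons, for unknown reasons, even though most of its nerves contain synapsin. Anti-GFP does not restore them. Substitute EF1α at the same dose, since it labels both classes with less non-neuronal background than CAG. Experience varies between laboratories, so pilot both diets, co-stain for TH and CGRP, and measure the reporter-positive fraction of each class.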